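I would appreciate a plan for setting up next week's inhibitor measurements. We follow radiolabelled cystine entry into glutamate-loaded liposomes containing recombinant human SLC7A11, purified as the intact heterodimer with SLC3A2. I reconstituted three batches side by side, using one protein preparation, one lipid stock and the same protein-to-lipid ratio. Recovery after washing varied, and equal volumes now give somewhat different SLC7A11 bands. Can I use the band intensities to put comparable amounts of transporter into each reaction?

Yes, that is a reasonable way to set the input. Bands become misleading when SLC7A11 is added to living cells and compared with the endogenous protein. There, the added copies tend to contribute less uptake, probably because they compete with other transporters for SLC3A2 on the way to the surface.

Your protein was purified with its partner already attached. The vesicles contain no rival transporters and involve no trafficking, and all three batches come from the same material. Normalise them in the ordinary way.

1. Resuspend each washed batch gently but thoroughly, so that the sample you take is representative.
2. Load equal volumes in duplicate on one reducing gel, alongside a dilution series of your purified heterodimer. Prepare standards and samples identically.
3. Image the SLC7A11 bands without saturation and subtract background. Dilute and rerun any sample outside the linear part of the standard curve.
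4. Read the amount in each lane from that curve, and divide by the volume loaded to obtain the concentration.
5. Calculate the volume per reaction as the desired amount of transporter divided by that concentration. A batch that is half as concentrated needs twice the volume. Make up the difference between reactions with external buffer.
6. Start uptake with labelled cystine, stop within the linear period, separate the vesicles from free label and count them. Subtract the counts from equivalent protein-free liposomes.
7. Include the usual vehicle control for each batch, keeping solvent concentration constant. Percentage activity is 100 times the corrected counts with inhibitor divided by the corrected counts with vehicle.

As in any reconstitution, vesicles can leak during storage, so handle the batches alike and use them promptly. Your vehicle controls will reveal a batch that has deteriorated. You have no reason to aim for extra band intensity or to supply more SLC3A2.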